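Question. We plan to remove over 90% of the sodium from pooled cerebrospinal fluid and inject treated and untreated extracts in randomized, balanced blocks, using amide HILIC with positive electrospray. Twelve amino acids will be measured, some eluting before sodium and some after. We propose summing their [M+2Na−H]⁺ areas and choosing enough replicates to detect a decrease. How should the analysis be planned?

Model answer. Instrument drift is the obvious worry, but balanced blocks spread it across both treatments.

More important, the treatment alters a background that can impair the detector, so cleaner samples may respond more strongly. Likewise, impure blood culture DNA can yield little sequence, probably because contaminants disable the sequencer's pores. Here sodium both feeds adducts and suppresses ionization, so gains and losses could cancel in the sum, falsely suggesting no effect.

In plasma, desalting can raise these areas for polar amino acids eluting after sodium, probably by relieving suppression, while only the earliest, least polar ones fall. Cerebrospinal fluid is similarly salty, so suspect the same. Run a paired pilot, locating sodium at m/z 226.95 and measuring each adduct's change. Set replicate numbers from that pilot, and analyse each amino acid separately with two-sided tests.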